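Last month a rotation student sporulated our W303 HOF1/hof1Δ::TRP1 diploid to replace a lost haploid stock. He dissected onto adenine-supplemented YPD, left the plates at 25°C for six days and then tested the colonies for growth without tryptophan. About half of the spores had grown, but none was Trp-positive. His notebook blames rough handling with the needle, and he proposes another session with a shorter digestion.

Needle damage would not single out one genotype. The likely culprit is YPD, which kills W303 hof1Δ spores at 25°C despite added adenine. Most can grow at that temperature on synthetic glucose medium, so richer food is no kindness here. He should leave the digestion alone, dissect directly onto fully supplemented synthetic plates containing tryptophan, and wait about four to seven days at 25°C. Small Trp-positive segregants should then nearly match their sisters in number. All subsequent growth, including the replacement freezer culture, belongs on synthetic medium at 25°C.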